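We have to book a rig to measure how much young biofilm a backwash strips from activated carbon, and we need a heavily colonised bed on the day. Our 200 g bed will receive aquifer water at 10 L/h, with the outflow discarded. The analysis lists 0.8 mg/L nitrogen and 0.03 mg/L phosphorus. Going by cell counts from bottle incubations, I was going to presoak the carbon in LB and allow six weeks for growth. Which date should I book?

First total the minerals that will pass through the bed, because this determines the preload and therefore the date. Concentration × flow × time ÷ dry mass gives about 7.7 mg nitrogen and 0.29 mg phosphorus per gram in eight days. That covers the estimated 1.2 mg and 0.26 mg required by 10 mg substrate carbon. Bottles lack this replenishment and so flatter LB. In your bed, sucrose should give severalfold more cells.

Mix the carbon with 4.8 g sucrose in 10 L of sterile water for 24 hours at room temperature. Check that dissolved organic carbon has fallen, then rinse briefly and pack.

Book the rig for about eight days after flow starts. The peak is short-lived, and by six weeks much of the gain will probably be gone. The timing is approximate and comes from one groundwater, so confirm it beforehand in small sucrose, LB and unloaded columns at the same flow per gram.

On the day, sonicate granules identically before and after backwashing. The fraction removed is 1 − (cells per dry gram after ÷ cells per dry gram before).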